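An anatomist might assume that counting every cell on a mounted retina gives its true density. But dissection removes some of the thinly populated rim, so density reads high, and if diseased retinas lose more rim, real cell loss can be concealed.

Heart attack records have a missing margin too. Countries that bill deaths on arrival as outpatient visits omit them from inpatient mortality and appear to do better. Each comparison mixes a real difference with a difference in who or what was included.

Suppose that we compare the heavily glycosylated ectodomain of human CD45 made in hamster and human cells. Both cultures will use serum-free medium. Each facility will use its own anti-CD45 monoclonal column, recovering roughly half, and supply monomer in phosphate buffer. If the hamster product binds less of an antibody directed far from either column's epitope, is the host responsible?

The two columns draw different boundaries, as the dissections and billing systems do. Should the hamster facility's column exclude strong binders, we would reject a satisfactory host.

Affinity purification can alter binding well outside the capturing antibody's footprint while leaving the protein apparently native. This occurs with one HIV-1 Env trimer, where apex selection lessens CD4-site and V3-glycan binding, probably by enriching particular glycan forms. For CD45 it remains a possibility to test. Run each host's harvest separately over both columns and a less selective reference, use one size exclusion protocol, and measure binding with equal antigen captured. Attribute the gap to the host only if it survives matched purification.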